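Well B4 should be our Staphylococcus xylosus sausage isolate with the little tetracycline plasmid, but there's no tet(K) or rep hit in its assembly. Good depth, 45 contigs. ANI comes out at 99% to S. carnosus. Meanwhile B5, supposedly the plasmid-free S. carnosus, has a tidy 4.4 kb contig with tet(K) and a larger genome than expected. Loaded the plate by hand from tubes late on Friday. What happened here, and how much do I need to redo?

You almost certainly swapped B4 and B5 when loading. B4 is S. carnosus by ANI, while B5 has the missing plasmid and a larger genome, as expected for S. xylosus (roughly 2.8 to 3.0 Mb versus 2.6 Mb). Plasmid loss would not change the species, and you probably need no resequencing.

Run ANI on B5 against the S. xylosus type strain, expecting about 95% or more. Also check both samples with CheckM or by mapping reads to both species, because a mixture in B5 could also explain its size and tet(K). An assembly approaching 5 Mb, duplicated marker genes or substantial reads from both species would point that way. Check the species in the other wells too, especially the neighbours, to exclude a wider loading shift.

If both are clean and everything else matches, correct the sample sheet and file names, keep a record of the change, and rerun any analysis that used the old labels. It is worth streaking both freezer stocks and running a tet(K) PCR, alongside the tubes you loaded from, to make sure the mix-up did not happen earlier.

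Resequence from fresh single colonies only if a sample is mixed, or if other isolates of the same species on the plate leave the strain identities ambiguous.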